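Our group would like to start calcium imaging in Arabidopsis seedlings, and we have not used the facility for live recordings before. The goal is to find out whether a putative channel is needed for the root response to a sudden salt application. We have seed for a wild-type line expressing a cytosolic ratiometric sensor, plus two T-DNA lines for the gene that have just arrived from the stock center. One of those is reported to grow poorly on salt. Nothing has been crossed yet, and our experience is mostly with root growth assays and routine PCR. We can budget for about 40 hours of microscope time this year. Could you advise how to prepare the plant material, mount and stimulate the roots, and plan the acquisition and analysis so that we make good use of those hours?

Start the crosses now, and save most of your hours for the four to six months it will take to get mutants carrying the sensor.

1. Genotype both T-DNA lines, sequence the junctions and check for remaining transcript. Confirm that their accession matches the sensor line, and retest growth on salt.
2. Cross both to the sensor line. Select fluorescent homozygous mutants and wild-type siblings in the F2, then image F3 families. Check brightness, since T-DNA lines can silence 35S-driven sensors. Direct transformation is the fallback, using several independent lines.
3. Grow seedlings vertically on half-strength MS for five to seven days.
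4. Mount them in a coverslip perfusion chamber, holding the root under wet cotton or mesh. Use a simple buffer, such as 5 mM KCl, 1 mM CaCl2 and 10 mM MES at pH 5.8, and allow 30 minutes of recovery off the microscope.
5. Switch to buffer containing 100 mM NaCl at about 1 to 2 ml/min, once per seedling. Include buffer-only switches, roughly 200 mM sorbitol as an osmotic control, and 1 mM ATP as a positive control. Practice with dye first. Pipetting into an open chamber is simpler, but causes more movement.
6. Use widefield at 10x or 20x, or confocal if you need cell layers. Collect both channels every one to two seconds, for two minutes before salt and five after, with minimal illumination.
7. Subtract background, correct movement and measure ratio change over baseline in the same root zone. Compare peak, latency and area, with seedlings as replicates. Salt shrinks roots, so check that a FRET sensor's channels move oppositely.

Spend about 8 hours piloting wild type at 50 to 200 mM NaCl to choose a submaximal dose, 24 on comparisons and 8 on repeats. Aim for 10 to 12 seedlings per genotype for salt, interleaved over three days. A defect in both alleles would be persuasive, while a defect in only one calls for complementation.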